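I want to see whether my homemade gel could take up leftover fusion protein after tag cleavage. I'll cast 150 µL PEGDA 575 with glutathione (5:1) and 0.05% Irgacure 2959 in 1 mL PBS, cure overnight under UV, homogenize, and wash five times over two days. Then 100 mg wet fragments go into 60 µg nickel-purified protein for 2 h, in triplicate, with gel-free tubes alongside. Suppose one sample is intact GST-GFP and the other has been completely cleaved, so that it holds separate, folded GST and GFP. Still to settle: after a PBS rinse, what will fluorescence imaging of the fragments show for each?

Glutathione capture is normally done on agarose, which offers a ligand attached through its sulfur, pores large enough for proteins, and little nonspecific binding. The homemade gel can be checked against each property. Glutathione adds to acrylate through its thiol, leaving the parts that GST recognises available, and two days of washing should remove free glutathione that would compete. Even modest coupling would leave micromoles of ligand against about a nanomole of fusion protein.

Pore size is where the materials differ most. PEGDA 575 forms a tight network, with a mesh of roughly one to a few nanometres, whereas dimeric GST-GFP is about 110 kDa and considerably larger. Binding will therefore be mostly confined to fragment surfaces and any larger voids formed during curing. As a rough estimate, 100 mg of 100 µm fragments offers 60 cm² of surface, which at a few tenths of a microgram per square centimetre could hold 10 to 20 µg. That may fall short of clearing 60 µg, but even a small fraction of it would be easy to image.

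Nonspecific sticking or trapping could make both samples green, but it would have to rival affinity binding after a rinse. Hydrated PEG adsorbs little protein, folded GFP is highly soluble, and the protein is added after curing, so it cannot be polymerised into the network. The tight mesh also largely excludes free GFP, and liquid held between fragments should rinse away.

The fragments given intact GST-GFP should therefore fluoresce green, most strongly at their surfaces and edges. Those given cleaved protein should stay near the gel's own background, because the GST that binds is invisible and the GFP remains in the supernatant and rinse. This would support capture of leftover fusion protein, while the completeness of removal would need to be judged from the supernatants against the gel-free tubes.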